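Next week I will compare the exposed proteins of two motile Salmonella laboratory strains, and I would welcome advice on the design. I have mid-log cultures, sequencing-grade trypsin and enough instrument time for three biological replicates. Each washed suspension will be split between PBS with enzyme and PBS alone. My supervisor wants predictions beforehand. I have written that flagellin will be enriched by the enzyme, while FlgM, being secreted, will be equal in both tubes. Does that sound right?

Change your FlgM prediction. Expect it alongside flagellin in the trypsin tubes, with little or none in PBS alone. Freshly washed cells can yield very little detectable exported protein over a short incubation unless protease is present. Secreted proteins may therefore survive a control subtraction and be mistaken for surface proteins.

I would run the work this way.

First, treat the washed cells with 2 µg/mL trypsin for 15 minutes at 37°C, handling the controls identically. Keep the incubation short, because secreted proteins accumulate with time and the prediction then no longer applies.

Second, remove the cells and give both supernatants fresh trypsin for about 20 hours. This can improve peptide counts from treated samples by up to roughly twofold. Doing it to the controls also makes incomplete digestion an unlikely reason for a missing protein.

Third, and most importantly, annotate the hits as surface-anchored, secreted or cytoplasmic before you compare tubes. Describe any trypsin-only secreted protein as showing protease-dependent recovery, and leave it out of your surface count.

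Fourth, judge lysis separately for each strain and treatment from ribosomal proteins and elongation factor Tu. Strong FlgM where these are scarce, or absent FlgM where they are plentiful, argues against simple leakage.

Fifth, investigate the cause if your conclusions require it. Trypsin could increase export, liberate cell-associated protein or improve recovery through filtration. Adding intact protein to a control before cell removal measures handling losses. Inactivated trypsin tests the need for cleavage, and immunoblots of pellets and supernatants follow release. These are proposed checks, with no established outcome.

The prediction rests on limited evidence and may be weak in some strains, so inspect each separately. Identifications alone will not establish a fold change, new synthesis or zero secretion in controls. Nor will missing peptides show that a region is buried, as an exposed fold may resist trypsin.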